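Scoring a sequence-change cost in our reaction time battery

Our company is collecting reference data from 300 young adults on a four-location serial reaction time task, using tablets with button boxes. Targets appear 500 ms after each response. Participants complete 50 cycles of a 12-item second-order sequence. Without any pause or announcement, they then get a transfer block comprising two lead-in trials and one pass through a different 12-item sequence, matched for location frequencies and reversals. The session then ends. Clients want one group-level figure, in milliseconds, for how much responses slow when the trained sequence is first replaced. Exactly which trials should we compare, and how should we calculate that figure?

It helps to number the trials as a participant meets them. Fifty cycles of twelve make 600 training trials, the lead-ins are 601 and 602, and the new sequence occupies 603 to 614. Responses usually speed up with practice, so averaging all of training would give too slow a baseline and hide part of the cost. The final cycle, 589 to 600, shows performance just before the change.

Now consider crossing that boundary. A break could let tiredness lift, and an announcement could make people cautious, but neither happens here. The 500 ms interval also stays the same. Practice and fatigue should change very little over these 26 trials, and any fixed delay from the tablet or button box cancels when we subtract.

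In a second-order sequence, the previous two locations predict the next one. The lead-ins have histories that come wholly or partly from training, and they lie outside the matched set. Their job is to supply the context for trial 603, so we leave them unscored. Keeping the whole pass after them preserves the matching of locations and reversals, which we would lose by picking only its first few trials. People have little chance to learn the new order in one pass, so it fairly represents the first encounter.

Twelve trials give a noisy score for one person, but clients want a group figure. If individual responses vary by about 100 ms, trial noise contributes only two or three milliseconds of standard error across 300 people. Wrong presses are left out because they do not time a successful response. Slowing after those errors can stay, since it is part of the disruption being measured.

For each participant, subtract the mean correct-response time on trials 589–600 from the mean correct-response time on trials 603–614, omitting the two lead-ins. Average these differences across participants and report the result in milliseconds with its 95% confidence interval. You can be confident that this measures the initial slowing when the sequence is replaced.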